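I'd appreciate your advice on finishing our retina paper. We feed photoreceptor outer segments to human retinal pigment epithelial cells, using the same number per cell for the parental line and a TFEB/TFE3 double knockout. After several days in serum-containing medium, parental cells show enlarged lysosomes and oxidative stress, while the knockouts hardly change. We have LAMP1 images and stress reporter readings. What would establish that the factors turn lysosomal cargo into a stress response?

Your readings come at the end of a chain in which cells bind segments, engulf them, deliver them to lysosomes and react. A break anywhere gives a quiet knockout, so offering equal numbers cannot locate the defect. In fibroblasts, losing both factors can reduce dextran accumulation without any starvation and leave no detectable cholesterol gain from liposomes. Other groups' experience is mixed, and phagocytosis is a different route, so establish what your own cells ingest.

Steps 2 and 4 matter most.

1. Set up a range of segment doses and feeding times with matched vehicle. Extend the knockout range upward.
2. Quantify internal cargo using labeled segments, washing and quenching or excluding surface signal. Include early times, before digestion differences distort the amount retained. Divide content by milligrams of protein and subtract the corresponding vehicle value to obtain load. Confirm arrival in LAMP1 compartments.
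3. Add a short pulse of pH-insensitive fluorescent dextran in parallel wells. Use common settings that leave parental cells unsaturated and knockouts detectable. Neither dextran nor receptor levels can replace measuring the segments.
4. Select doses for each line that yield several equal loads. Change segment concentration before changing duration, which affects stress in itself. Test vehicle toxicity at each dose and keep your present equal-dose condition.
5. Repeat the stress experiment with fresh load measurements. Fit stress = genotype + load + genotype × load, using only loads both lines reach. Separate curves support your proposal, whereas superimposed curves suggest that the knockouts just ate less.
6. If the ranges never meet, state that the downstream role remains open. Try feeding first and removing the factors acutely afterward.
7. Test whether feeding causes nuclear entry of the factors and target gene induction in parental cells. Your claim is weaker without these. A rescue line alone won't suffice, because it may merely resume eating.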